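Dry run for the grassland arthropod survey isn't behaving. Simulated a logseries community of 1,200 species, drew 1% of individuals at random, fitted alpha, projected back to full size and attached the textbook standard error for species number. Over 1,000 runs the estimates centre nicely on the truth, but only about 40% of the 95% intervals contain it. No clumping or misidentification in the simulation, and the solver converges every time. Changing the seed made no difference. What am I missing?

Your standard error is almost certainly for the wrong quantity. The textbook formula, Fisher's variance, describes how species number varies between samples at a given alpha. It levels off near alpha × ln 2, however little you sampled. It leaves out the error in estimating alpha from 1% of the individuals, which the projection then magnifies. Coverage of 40% implies intervals nearly four times too narrow.

To confirm, check whether your reported standard error is near √(0.69 × alpha), and compare it with the standard deviation of your 1,000 errors (estimate minus truth). Then project using the true alpha, which should remove most of the scatter.

I'd fix it by recomputing the variance from the sample. With s species among n individuals, full community size N and projected richness S, set U = S − s, x = n/(n + alpha) and X = N/(N + alpha):

Var(S) ≈ U + (U/alpha − X + x)² × alpha/(s/alpha − x)

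The first term is chance variation in the number unseen, and the second is parameter uncertainty. Report S ± 1.96√Var(S).

Check coverage again, and use a parametric bootstrap if it falls outside roughly 93.5 to 96.5%. Simulate 1,000 full communities from the fitted alpha, draw 1% of each, refit and project. Record each projection minus that community's actual richness, then subtract the 97.5th and 2.5th percentiles of those errors from your estimate to get the limits.

Both methods assume the logseries holds. Before fieldwork, add clumping and uncertainty in N to the simulation, since both will widen the real intervals.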